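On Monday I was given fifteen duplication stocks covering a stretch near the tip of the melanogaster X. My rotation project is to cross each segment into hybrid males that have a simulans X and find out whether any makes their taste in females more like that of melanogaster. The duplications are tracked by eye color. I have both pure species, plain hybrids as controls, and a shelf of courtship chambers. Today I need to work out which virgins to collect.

My instinct is to collect both pure species, but what would a real hit look like? A male might lose one objection to melanogaster females, keep the others, and score zero like everyone else. F1 females offer the melanogaster pheromone with weaker deterrents, so I should start breeding them now, from hours-old melanogaster virgins and twice as many week-old simulans males.

I will pilot all three female types. I want plain hybrids to court F1 females occasionally and simulans females readily, and males with the full melanogaster X to flip that ranking.

Then each line needs about 80 males with F1 females and 80 with simulans females, which makes 1,200 virgins of each kind. Courtship in at least three of 30 minutes counts.

Carriers will probably court much less than plain hybrids, perhaps because of those eye markers, so each line must be compared with itself. I will take the F1 fraction minus the simulans fraction, run Holm-corrected Fisher's exact tests, and look for positive outliers among lines. Hits stay provisional until tested on perfumed versus solvent-treated simulans females, and misses exclude nothing.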